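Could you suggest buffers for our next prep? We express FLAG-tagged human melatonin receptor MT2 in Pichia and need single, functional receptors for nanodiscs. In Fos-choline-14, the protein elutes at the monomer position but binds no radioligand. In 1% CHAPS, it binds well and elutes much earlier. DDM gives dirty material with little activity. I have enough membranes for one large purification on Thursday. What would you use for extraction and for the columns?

A quick fix of adding a little Fos-choline-14 to your 1% CHAPS would probably give oligomers again, with binding that looks like success. Combine them, but keep Fos-choline-14 at least equal to CHAPS by weight. Extract with 0.25% Fos-choline-14 and 0.1% CHAPS (w/v), then run both columns in 0.1% of each. Fos-choline-14 supplies the micelles, so CHAPS can preserve binding well below its own critical micelle concentration of about 0.5%. These amounts come from MT1 alone, so check binding in the monomer fraction on a small aliquot before Thursday.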